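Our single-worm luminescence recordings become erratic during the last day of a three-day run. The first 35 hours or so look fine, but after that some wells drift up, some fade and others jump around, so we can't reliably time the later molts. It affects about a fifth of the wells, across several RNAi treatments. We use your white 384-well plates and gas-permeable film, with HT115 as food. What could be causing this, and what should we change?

My best bet is evaporation through the film, which concentrates the medium over time. Map the bad wells and inspect a finished plate to separate these causes:

1. Low volumes, mainly near the edges, indicate evaporation. Use about 90 µl per well, fill the outer two rows and columns with water, and roll the film down firmly.
2. Scattered cloudy or clumpy wells suggest bacterial growth. Use fresh, washed HT115 in sterile medium with your selection antibiotic.
3. Cleared wells with thin worms mean starvation. Start near OD600 0.9 and increase if needed.
4. Droplets under the film mean condensation. Equilibrate the plate before sealing.

Include worm-free wells next time to check volume loss and contamination. If drying persists, trial an optically clear, less permeable seal, checking that development does not slow.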